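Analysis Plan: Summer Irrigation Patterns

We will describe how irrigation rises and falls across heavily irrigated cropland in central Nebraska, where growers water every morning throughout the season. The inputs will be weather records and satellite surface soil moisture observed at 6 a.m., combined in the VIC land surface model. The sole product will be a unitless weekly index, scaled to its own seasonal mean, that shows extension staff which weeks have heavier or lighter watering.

Most analysts would begin by giving each ensemble member a constant application rate, and that choice suits this project.

It causes trouble when the goal is an absolute amount and the fields are watered in pulses. In VIC simulations of this landscape, a constant rate needs extra water to reproduce the dawn wetness of morning-irrigated soil, and seasonal totals come out about 50% high. Not all labs obtain the same result, so a project reporting depths should check its own model by applying one total under each schedule and comparing moisture at the observation times.

Our product contains only relative changes between weeks. In this setting, the constant-rate estimate follows those changes very well even when its total is inflated, so collecting watering timetables is unnecessary.

We will therefore draw a range of constant rates, weight the members by their agreement with observed moisture, and aggregate the weighted irrigation by week. We will then divide each weekly value by the season's mean weekly value and publish that index.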